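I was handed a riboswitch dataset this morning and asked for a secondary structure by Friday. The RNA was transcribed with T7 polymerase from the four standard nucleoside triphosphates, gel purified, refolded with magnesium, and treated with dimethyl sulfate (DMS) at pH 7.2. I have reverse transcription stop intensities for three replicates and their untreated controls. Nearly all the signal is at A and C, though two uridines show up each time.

Near neutral pH, DMS mostly marks A and C, so a recurring U band deserves a moment's thought. In RNA from cells it might be pseudouridine, which reads as U and seems to react more easily. Reports on that are mixed, and with a cellular sample I would check by CMCT mapping before saying anything about structure.

This RNA, though, was made by T7 polymerase from standard nucleotides. It never met a modifying enzyme, and no pseudouridine went into the reaction. CMCT would have nothing to find, so I can do the ordinary analysis.

I'll confirm the band assignments, subtract the untreated signal, normalize, and make sure the replicates agree. Then I'll fold with A and C restraints, setting G and U to missing in that file. The two uridine bands will stay visible in the plotted profile as ordinary uridines whose reactivity may reflect their local environment. I won't build a specific contact around them. Once I've compared the predicted helices with the A and C data, I'll send the model.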